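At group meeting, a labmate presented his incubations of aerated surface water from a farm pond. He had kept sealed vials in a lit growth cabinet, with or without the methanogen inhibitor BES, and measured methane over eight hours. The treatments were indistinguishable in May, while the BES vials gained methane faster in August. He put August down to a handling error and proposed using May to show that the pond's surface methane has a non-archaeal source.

He should keep the August data. In illuminated water containing oxygen, BES can boost methane production, sometimes many times over, without any detectable methanogen activity. That also changes what May means.

The control rate minus the BES rate equals eM − S, where eM is the methanogenic production blocked and S is the additional net production from other processes. May's result fits an absence of methanogenesis, but it also fits successful inhibition balanced by stimulation. Such balancing is inferred rather than demonstrated, yet his vials cannot exclude it. Nor can August supply a correction for May, because stimulation changes between dates.

He should repeat the incubations on several dates, compare slopes with two-sided tests, and collect initial and final filters, especially from untreated vials. These should be assayed for mcrA and methanogen 16S rRNA, as both genes and transcripts. Finding none, with adequate sensitivity, would support a small methanogen role. Finding expression alongside a BES-induced decline would support involvement without quantifying it. Until then, his slides should state only each month's net response to BES.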